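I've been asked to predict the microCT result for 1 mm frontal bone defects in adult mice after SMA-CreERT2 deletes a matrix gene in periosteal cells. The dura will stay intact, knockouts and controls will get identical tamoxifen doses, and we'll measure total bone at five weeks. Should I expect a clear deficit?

Tamoxifen's own effect on bone is the obvious worry, but both groups get the same doses. What concerns me more is summing several sources when only some are manipulated, since the others can mask the change. An antibody that binds two forms of a protein can similarly give a steady band while a drug converts one into the other.

Here, bone from unrecombined cells would prop up the total. I suspect a faint deficit, tempting us to discard the gene.

In parietal defects, pooled microCT can miss real effects because SMA-CreERT2 barely reaches the dural surface, home to about 60% of new bone. Frontal bone needs its own check, so I'll measure shares and labelling in injured reporters on our schedule. I'll then trace outer, edge and dural new bone separately, committing beforehand to the recombined sites as primary.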